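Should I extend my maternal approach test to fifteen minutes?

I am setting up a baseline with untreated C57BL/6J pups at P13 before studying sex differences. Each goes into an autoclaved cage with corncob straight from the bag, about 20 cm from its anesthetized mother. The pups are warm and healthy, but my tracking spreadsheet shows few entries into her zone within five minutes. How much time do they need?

The corncob straight from the bag is what stands out. It carries no smell of home, and on such a floor most P13 mice may stay frozen, mother or no mother. Extra minutes could simply record more freezing.

Fix the bedding first. Stir 30 cc of used bedding from that litter's cage into 100 cc of new corncob, cover the floor evenly, and replace it for each pup. The recipe is only lightly validated, so watch pups from a few litters. Extend the trial only if they are moving but arriving late.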